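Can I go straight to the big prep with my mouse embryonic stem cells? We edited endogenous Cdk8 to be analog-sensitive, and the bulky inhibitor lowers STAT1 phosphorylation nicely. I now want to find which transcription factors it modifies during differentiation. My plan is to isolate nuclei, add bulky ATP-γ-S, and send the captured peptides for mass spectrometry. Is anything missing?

Best answer: Check the labeling first, because a line that inhibits well can still transfer too little thiophosphate for mapping. Unless a pilot gives strong specific signal and known targets, express additional tagged analog-sensitive CDK8 in your edited cells. Verify higher expression by immunoblot and cyclin C binding by immunoprecipitation. After alkylation, a thiophosphate ester blot should show a clear gain over the original line and wild type. Do run that blot, since the benefit is not established for every kinase. Surplus enzyme can hit unnatural targets, so validate candidates by inhibition at normal expression.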